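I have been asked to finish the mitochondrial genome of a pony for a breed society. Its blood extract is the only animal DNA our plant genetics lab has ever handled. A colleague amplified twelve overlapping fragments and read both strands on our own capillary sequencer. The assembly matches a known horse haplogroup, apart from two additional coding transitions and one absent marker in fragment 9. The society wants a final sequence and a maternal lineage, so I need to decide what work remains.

Three surprises in one fragment make me think about where the tubes came from. When several individuals are processed together, products can trade places, and the fragment that looks wrong may be the only correct one. That would call for new amplifications on both sides of the disagreement. But there has only ever been one horse here, and the sequencing stayed in the building. A stray plant product would not align to horse mtDNA. There is no second animal to have supplied either fragment 9 or the other eleven, so I can treat this as a normal check of three base calls.

First, I will open the forward and reverse traces at each position. I want clear single peaks, away from the poor sequence at the read ends, and I want the primer sequences trimmed off.

Second, I will compare the overlaps with fragments 8 and 10 and translate any protein-coding sequence. The pony's own nuclear copies of mtDNA remain a routine concern. Double peaks, frameshifts, premature stops or mismatched overlaps would send me to a different primer pair.

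Third, I will compare the changes with published horse mitogenomes. This pony may belong to a sparsely sampled branch, and the absent marker may not be shared by every member of its haplogroup.

Fourth, I will amplify fragment 9 again from the extract and sequence both strands. If a call does not reproduce, I will settle it with another independent reaction. If all three reproduce cleanly and the earlier checks are satisfactory, I will accept them as this pony's own variants.

Last, I will send the society the sequence and haplogroup, with a note listing the three differences. Repeating the other fragments to establish whose they are would add nothing, so their existing good reads can stand.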